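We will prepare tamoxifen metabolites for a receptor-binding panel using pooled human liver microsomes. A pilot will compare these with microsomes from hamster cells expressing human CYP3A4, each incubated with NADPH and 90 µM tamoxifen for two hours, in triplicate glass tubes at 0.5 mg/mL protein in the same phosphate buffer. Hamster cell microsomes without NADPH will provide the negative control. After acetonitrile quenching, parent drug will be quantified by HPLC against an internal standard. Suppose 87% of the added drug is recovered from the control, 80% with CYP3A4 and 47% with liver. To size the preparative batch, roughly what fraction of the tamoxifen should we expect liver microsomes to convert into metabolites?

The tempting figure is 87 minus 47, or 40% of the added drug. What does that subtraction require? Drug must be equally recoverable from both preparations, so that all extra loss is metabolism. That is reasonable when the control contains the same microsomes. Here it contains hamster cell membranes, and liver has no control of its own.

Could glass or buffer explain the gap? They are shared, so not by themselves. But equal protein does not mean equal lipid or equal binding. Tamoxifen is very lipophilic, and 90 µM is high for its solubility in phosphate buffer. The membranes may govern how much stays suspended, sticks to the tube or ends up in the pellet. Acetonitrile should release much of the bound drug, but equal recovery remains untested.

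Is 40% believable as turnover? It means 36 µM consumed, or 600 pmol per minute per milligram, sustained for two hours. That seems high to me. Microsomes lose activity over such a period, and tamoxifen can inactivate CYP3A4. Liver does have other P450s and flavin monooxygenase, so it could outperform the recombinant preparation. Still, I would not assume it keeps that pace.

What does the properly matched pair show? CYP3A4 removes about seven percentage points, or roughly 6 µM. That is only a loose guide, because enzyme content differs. Can I get a smaller, safer figure for liver from it? No. Any rate I chose would be my own guess. The liver tubes give one measurement, 53% missing, and two unknowns, metabolism and unrecovered parent. If liver without NADPH returned 87%, conversion would be about 40%. If it returned 49%, conversion would be almost nothing. Both fit every number in this pilot.

The subtraction quietly assumes that background loss belongs to the tube and buffer, when it may belong to the membranes too. Is the second outcome realistic? On the limited experimental evidence available, recovery of such a hydrophobic drug can differ by tens of percentage points between microsome preparations, even in glass at equal protein. Adsorption is only a suspected cause. A borrowed control could thus create the entire apparent turnover.

So the fraction converted is undetermined and could be very small, and I would not size the batch on any provisional figure. Add triplicate liver tubes without NADPH, incubated for the same two hours and extracted identically. Subtract the recovery with NADPH from theirs, and call depletion unresolved if the difference lies within the scatter. Quantify the main metabolites against authentic standards in both sets, and scale the preparation from the net amount formed.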